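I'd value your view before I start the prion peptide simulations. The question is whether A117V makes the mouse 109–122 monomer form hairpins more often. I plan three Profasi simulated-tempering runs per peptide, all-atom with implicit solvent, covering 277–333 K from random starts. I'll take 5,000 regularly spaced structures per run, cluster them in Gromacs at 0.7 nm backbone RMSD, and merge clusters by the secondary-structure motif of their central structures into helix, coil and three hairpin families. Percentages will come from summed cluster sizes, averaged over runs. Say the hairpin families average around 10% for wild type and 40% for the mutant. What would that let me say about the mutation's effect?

The direction would make sense, since valine favours β-strand and is a poorer helix former than alanine. But your percentages count every member of a cluster as whatever its central structure is, so I need to ask how alike those members will be.

A compact 14-residue peptide has a radius of gyration of roughly 0.7 nm, so your cutoff is about the size of the molecule. Hairpins, collapsed coils and partly helical structures can all lie within that distance of one another. With the gromos method I'd expect a few large, mixed clusters, and with the default single linkage, probably one containing nearly everything.

Could that produce a gap as large as 30 percentage points? It could if one cluster held about a third of the structures and its centre looked like a coil in wild type but a hairpin in the mutant. A small real shift would then relabel the whole cluster. Treating both peptides identically doesn't cancel this, because each gets its own centres. Agreement among the three runs would be some comfort, but the same mislabelling could recur.

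Fortunately, the fix needs no extra simulation. Assign secondary structure to every saved frame with DSSP or STRIDE, and define a hairpin beforehand, for example as two antiparallel strands joined by a turn with at least two cross-strand hydrogen bonds. Calculate that fraction for each run at each temperature, since pooling 277–333 K mixes different equilibria. Then use tighter clustering, at roughly 0.2–0.3 nm, to describe the hairpin families.

As planned, 10% versus 40% would only suggest that A117V favours hairpins, and I wouldn't report a fourfold increase. If the gap survives frame-by-frame counting at matched temperature and exceeds the spread between runs, you can say that the mutation raises the monomer's hairpin population in this model.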